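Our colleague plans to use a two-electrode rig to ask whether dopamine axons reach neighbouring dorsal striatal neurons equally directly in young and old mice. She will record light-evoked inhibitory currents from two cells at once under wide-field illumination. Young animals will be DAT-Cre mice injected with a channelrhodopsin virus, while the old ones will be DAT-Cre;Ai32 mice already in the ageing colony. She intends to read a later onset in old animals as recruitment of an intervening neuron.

The design needs changing, because age and expression route vary together. These currents begin later in Ai32 mice than in virally injected mice, so she should expect an apparent age effect even if the circuit never changes. Recording two cells at once does not help, since both share their animal's route. Nor would tight timing clear the comparison. Jitter in dorsal striatum is low with either route, and a constant delay moves the mean without widening the spread.

The likeliest explanation is that Ai32 yields less channelrhodopsin, but that has not been established. Either route might instead change terminal excitability or release. The remedy is the same under each explanation, so she need not settle the cause first.

1. Add young Ai32 mice and compare ages within Ai32. This is the essential change. Any viral latencies belong in their own analysis.
2. Standardise the recordings. One workable choice is 473 nm light at 5 mW/mm² for 1 ms every 30 seconds, at 32–34°C. Use 10 μM each of NBQX and R-CPP against fast glutamate transmission, and 2–5 μM CGP55845 against GABA-B modulation. Standardising alone will not remove the offset.
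3. Time current onset from flash onset in individual sweeps on each electrode. Obtain a mean and a standard deviation for every cell, and test latency and jitter separately.
4. Record a known monosynaptic connection in Ai32 mice under the same conditions. A matching latency with low jitter favours a direct connection, though it cannot prove one.
5. Treat late responses with high jitter and failures as possibly marginal or polysynaptic, and first vary light power to look for marginal stimulation.

I recommend proceeding once young Ai32 animals are included, and dropping the rule that lateness alone signifies an extra neuron.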